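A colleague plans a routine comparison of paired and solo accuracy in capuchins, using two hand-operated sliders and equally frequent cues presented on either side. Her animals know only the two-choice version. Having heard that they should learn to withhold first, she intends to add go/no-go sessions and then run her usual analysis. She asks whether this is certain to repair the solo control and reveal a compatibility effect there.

It isn't certain, because retraining is untested with sliders. With joysticks, trained capuchins withhold on roughly a third of no-go trials and show a compatibility effect alone. The underlying problem does extend to manual tasks: constant responding yields 50% accuracy on both trial types and hence no difference.

Outcomes differ across labs, so she should first record absolute accuracy and withholding, expecting almost no withholding. She should then reward correct waiting in the constant responders, retest them, and interpret joint effects only for animals that respond clearly more on go than no-go trials.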